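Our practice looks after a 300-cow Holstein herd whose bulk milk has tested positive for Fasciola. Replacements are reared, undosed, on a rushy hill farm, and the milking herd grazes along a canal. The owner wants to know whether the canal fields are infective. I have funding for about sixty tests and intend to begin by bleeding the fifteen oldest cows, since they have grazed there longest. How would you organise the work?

Bleeding the oldest cows is customary, but it cannot separate the canal from the hill farm. Infection from rearing can apparently leave much of an untreated cohort positive years later.

I would first trace all grazing and dosing, dry periods included. Before turnout, bleed eight second-season heifers, eight first-lactation cows and eight of the oldest, and run coproantigen tests on the sixteen cows. Request S/P% values and graph them against age. Weak or middling antibodies that fade in older cows, with little antigen, suggest surviving flukes from rearing. Antibodies that remain high alongside strong antigen results suggest fresh infections. This distinction has limited field support and no validated cutoff.

Keep the remaining tests for following seronegative cows on the canal fields, screening more if necessary. Repeat their serology at housing and test dung in winter, since antigen lags infection by six to eight weeks. New positives implicate those fields once dry-cow paddocks and other sources are ruled out. Continued negatives indicate low risk that year, though a small group can miss light transmission.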